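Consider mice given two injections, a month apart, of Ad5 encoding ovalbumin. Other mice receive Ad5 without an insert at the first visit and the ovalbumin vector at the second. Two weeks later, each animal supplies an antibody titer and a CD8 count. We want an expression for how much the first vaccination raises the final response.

Let B be the mean log titer after buffer then vaccine. Earlier vector exposure adds v, and earlier antigen adds s. Insert-free controls yield C = B + v, while twice-vaccinated mice yield A = B + v + s.

Thus A − C = (A − B) − v. Prior Ad5 usually suppresses antibody and CD8 responses, making v negative, so A − C overshoots. Add the buffer arm and report A − B.

For antibodies, v is occasionally positive, as with fiber-displayed epitopes or Friend virus antigens. Laboratories' findings conflict, so measure v = C − B separately for antibodies, T cells and any protection endpoint.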